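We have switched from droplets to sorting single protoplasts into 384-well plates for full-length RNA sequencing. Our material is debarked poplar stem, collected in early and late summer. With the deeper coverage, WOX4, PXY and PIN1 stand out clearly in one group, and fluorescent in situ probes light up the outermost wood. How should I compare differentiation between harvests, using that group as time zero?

Hold off on time zero. Deeper sequencing cannot recover initials discarded with the bark, and differentiating rays could explain both your markers and your fluorescence. Rooting there could reverse the ray lineage in both harvests.

Sequence laser-captured rays, vessels and fibers from matching internodes. Correlate each well's whole transcriptome with these references, then confirm group identities through shared upregulated genes. Fix those endpoints, trace backward to candidate origins, and then compare harvests. Experience elsewhere is mixed, so check whether your group actually matches rays before relabeling it.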